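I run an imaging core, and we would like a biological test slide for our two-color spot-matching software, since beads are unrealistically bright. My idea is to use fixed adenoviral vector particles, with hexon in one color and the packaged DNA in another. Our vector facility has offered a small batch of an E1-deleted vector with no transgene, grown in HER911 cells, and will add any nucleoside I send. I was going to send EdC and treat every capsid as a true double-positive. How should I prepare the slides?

Send them 5-vinyl-2′-deoxyuridine (VdU). HER911 cells support the vector but put too little EdC into its DNA to be useful. By inference, your particles would be nearly all hexon-only, even if you opened the capsids.

Ask first for a coverslip test in the facility's own cells, with VdU at several concentrations up to 50 µM. Look for label coinciding with viral DNA-binding protein, and compare infectious yield with an unlabeled culture. For the batch itself, VdU should be present from 4 hours after infection through harvest, since DNA made late is packaged preferentially. Request some unlabeled particles too.

Attach the purified particles to polylysine coverslips, fix, quench, and stain hexon with a far-red secondary. Then incubate at 37°C for 4 hours in fresh 50 µM acridine orange–6-methyl-tetrazine in PBS. You need this intercalating probe because conventional tetrazine dyes tend to miss VdU. It requires neither copper nor heat opening.

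Finally, do not count every capsid as a true double-positive. Set a threshold on identically stained unlabeled particles, and record click-positive hexon spots divided by all hexon spots for the batch.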